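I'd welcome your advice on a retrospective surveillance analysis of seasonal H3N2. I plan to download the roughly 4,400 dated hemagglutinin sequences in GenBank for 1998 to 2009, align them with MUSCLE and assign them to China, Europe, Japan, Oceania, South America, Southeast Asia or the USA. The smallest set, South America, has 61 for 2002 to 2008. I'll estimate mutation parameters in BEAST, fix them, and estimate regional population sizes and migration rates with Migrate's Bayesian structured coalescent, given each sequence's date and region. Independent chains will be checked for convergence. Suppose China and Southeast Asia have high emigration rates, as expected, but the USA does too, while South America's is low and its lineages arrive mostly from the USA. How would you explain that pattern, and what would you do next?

It helps to picture what a viral lineage goes through. It must reach a new host every few days. In China and Southeast Asia, overlapping epidemics let it do that all year. In the USA it expands enormously in winter and usually dies out by summer, but before then a traveller can carry it south as the next season opens. A region can therefore export heavily without being a permanent reservoir.

Only a tiny fraction of those infections get sequenced, so could the USA look important merely because it sequences so much? That would be serious if you treated location as an evolving trait, where sample counts influence the inferred rates. Your structured coalescent conditions on the dates and places sampled, so extra US sequences mainly improve precision. South America's 61 leave wider intervals and more dependence on the prior, but do not themselves force low emigration. To manufacture the pattern, deposition would have to strongly favour particular lineages or miss whole relevant seasons, which is a greater demand than unequal totals.

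Your lineage is also recorded only where it was swabbed. It might have passed through unsampled Mexico or Central America, and that journey would appear as a direct link from the USA. This is plausible and limits claims about the exact route, but leaves the broader north-to-south reading intact.

I would read the pattern as a real migration network, with China and Southeast Asia as major sources, the USA as a substantial seasonal exporter, and South America mostly downstream of North America through travel links and seasonal timing. Next, confirm that the ranking holds in subsamples balanced by region over 2002 to 2008, and compare the rates with air passenger flows. Then reconstruct the location of the genealogy's trunk through time, which will tell you whether US exports sustain long-term evolution or mostly seed epidemics that die out.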